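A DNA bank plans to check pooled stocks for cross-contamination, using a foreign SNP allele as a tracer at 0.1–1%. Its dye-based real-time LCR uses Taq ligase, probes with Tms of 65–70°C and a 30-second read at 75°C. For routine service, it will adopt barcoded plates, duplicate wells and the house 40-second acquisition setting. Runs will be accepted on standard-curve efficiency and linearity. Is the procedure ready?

One of these housekeeping changes lengthens a period in which enzyme and substrates are together. Whatever such a period is called, chemistry can continue through it, and a trace of mistaken product is enough to seed an exponential reaction.

During acquisition, the ligase probably links probes that are momentarily paired with wild-type template or with each other. Clean stocks then give earlier signals, slightly contaminated ones cease to stand out, and the bank releases them. The acceptance rules offer little protection, since efficiency and linearity can survive a rise in background.

The procedure needs revising. False ligation appears to persist 5–10°C above predicted probe Tms, and extending the read by ten seconds can leave detection and quantification limits roughly three times higher. The bank should restore 30 seconds, or go lower if acquisition stays reliable, and make sure that each strand has one shorter probe, at 65–67°C against 69–70°C. It should then run standards with about 25 clean samples. The frequencies corresponding to three and ten standard deviations below the clean mean Ct are the two limits, and both must be redetermined after any edit to the timing.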